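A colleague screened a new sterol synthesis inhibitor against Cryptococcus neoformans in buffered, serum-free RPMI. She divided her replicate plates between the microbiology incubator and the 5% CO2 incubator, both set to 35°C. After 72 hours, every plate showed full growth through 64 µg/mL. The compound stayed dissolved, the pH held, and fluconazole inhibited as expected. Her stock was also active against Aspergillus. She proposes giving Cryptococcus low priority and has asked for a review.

Her conclusion is sound. A negative result for a membrane-directed compound is doubtful when Cryptococcus has been tested only in air, because the higher CO2 in tissue can increase its susceptibility. Some of her plates were already at 5% CO2, at the same temperature and with working controls, and those were negative too. The atmosphere therefore cannot be hiding activity here. She should record the MIC as greater than 64 µg/mL under each condition, lower the species' priority for this compound, and carry on with Aspergillus as planned.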